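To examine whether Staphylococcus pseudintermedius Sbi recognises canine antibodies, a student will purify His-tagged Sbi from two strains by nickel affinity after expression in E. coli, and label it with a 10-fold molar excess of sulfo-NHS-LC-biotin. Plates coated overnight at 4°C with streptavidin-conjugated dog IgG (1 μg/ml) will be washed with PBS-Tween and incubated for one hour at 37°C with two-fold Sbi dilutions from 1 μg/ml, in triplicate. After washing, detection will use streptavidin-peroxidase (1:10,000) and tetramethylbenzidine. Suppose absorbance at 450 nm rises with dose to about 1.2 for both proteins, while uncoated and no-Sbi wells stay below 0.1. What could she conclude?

It helps to list what separates her test wells from the controls. Compared with uncoated wells, they contain dog IgG, but they also contain the streptavidin conjugated to it. Her Sbi is biotinylated, so that streptavidin can capture it whether or not Sbi recognises antibodies.

Would captured protein still be detected? A 10-fold excess of labelling reagent typically leaves a few biotins on each molecule, so one can anchor Sbi to the coating while another binds streptavidin-peroxidase. Biotin binding is effectively irreversible over this assay, and nanogram amounts of captured protein can give a strong signal. This route could easily account for the whole dose-dependent rise to 1.2, and would work for both strains' proteins.

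Neither control subtracts it. Uncoated wells lack the streptavidin, and no-Sbi wells lack the biotin bridge, so both would stay below 0.1 either way. General stickiness caused by the biotin label is a much smaller concern. A few biotins are unlikely to give that much adsorption after Tween washes, and the low uncoated wells argue against it.

She therefore couldn't conclude that either Sbi binds canine IgG, or that the two bind similarly. They may well bind, but almost any multiply biotinylated protein would be expected to produce this curve. She should coat with unconjugated dog IgG, block with a biotin-free blocker, and repeat the titration alongside an irrelevant His-tagged protein biotinylated in the same way. Signal that is specific to Sbi and competed away by unlabelled Sbi or soluble dog IgG would support recognition. If she has to use the existing conjugate, she should saturate it with free biotin and wash before adding Sbi, then confirm that the irrelevant biotinylated protein gives only background.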